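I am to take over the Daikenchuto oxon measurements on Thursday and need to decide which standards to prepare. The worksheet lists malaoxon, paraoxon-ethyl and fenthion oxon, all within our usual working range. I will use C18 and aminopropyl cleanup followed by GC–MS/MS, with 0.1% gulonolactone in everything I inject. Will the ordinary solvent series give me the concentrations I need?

The word "oxon" makes me pause, because paraoxon-methyl and fenchlorphos oxon come out at roughly half their true values in this very procedure. Neither is on my worksheet, though, and that loss does not extend to every oxon. My three recover within 70–120% across the working range against solvent standards with protectant, and I am changing neither the herb nor the cleanup. They need no correction. I will prepare the ordinary solvent series, run my routine controls and report as usual.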